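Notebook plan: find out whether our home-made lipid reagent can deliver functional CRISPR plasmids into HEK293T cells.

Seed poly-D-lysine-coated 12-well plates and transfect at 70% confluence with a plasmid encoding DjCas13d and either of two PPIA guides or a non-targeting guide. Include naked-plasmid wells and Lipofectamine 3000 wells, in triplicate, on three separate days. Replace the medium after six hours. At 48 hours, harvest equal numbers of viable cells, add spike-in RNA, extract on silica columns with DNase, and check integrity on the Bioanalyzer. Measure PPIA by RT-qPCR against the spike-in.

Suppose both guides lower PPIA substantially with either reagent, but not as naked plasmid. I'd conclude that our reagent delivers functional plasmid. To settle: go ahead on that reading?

The claim here is only that the reagent gets working plasmid into cells, so I am looking for ways PPIA RNA could fall without that happening. Lipid toxicity is the obvious candidate, because stressed cells can contain less RNA, and a spike-in added after harvest would not correct for that. However, the non-targeting wells receive the same lipid and plasmid backbone, and equal numbers of viable cells are collected. Toxicity alone should therefore lower PPIA in those wells too, and would not explain a drop specific to both targeting guides.

Next I consider collateral cleavage. Once activated by an abundant transcript such as PPIA, Cas13d can cut bystander RNAs, reduce ribosomal RNA integrity and slow growth. That would matter for a claim of selective knockdown, and it could distort a housekeeping reference. Here the reference is added from outside, and collateral cleavage itself requires the enzyme and guide to have been expressed inside cells. It might exaggerate the drop, but it would still signal successful delivery. Even degraded Bioanalyzer traces confined to the targeting wells would fit that explanation.

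Could something happen in the tube instead? Column lysis buffer should denature the enzyme, and any enzyme present had to be made from delivered plasmid anyway. Carried-over plasmid contains only a short PPIA-matching spacer, which should not amplify, and DNase reduces it further. The spike-in accounts for extraction losses and much of any reverse transcription inhibition. Finally, the naked-plasmid wells test for unassisted uptake, while Lipofectamine shows that the constructs work.

I would go ahead as planned. If both guides substantially lower PPIA relative to the non-targeting guide delivered with the same reagent, and naked plasmid does not, I am quite confident that your reagent delivers functional plasmid into HEK293T cells. The risk of another explanation for that pattern looks small.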